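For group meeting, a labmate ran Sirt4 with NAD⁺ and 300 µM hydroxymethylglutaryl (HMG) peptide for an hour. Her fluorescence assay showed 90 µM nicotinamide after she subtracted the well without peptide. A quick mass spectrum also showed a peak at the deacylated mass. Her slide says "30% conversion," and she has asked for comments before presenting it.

The HMG group is the detail to notice. With Sirt4, acetyl peptide yields about one product per nicotinamide, but HMG peptide also drives NAD⁺ hydrolysis that leaves it modified. Her blank lacks that trigger, and the peak proves only that the peptide is a substrate. Probably about 40% of her signal represents product, giving 36 µM, or 12% conversion.

That estimate has slender support. She should quantify both peptide forms against standards in starting and final aliquots, report the measured conversion, and scale future readings by her own product-to-nicotinamide ratio.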